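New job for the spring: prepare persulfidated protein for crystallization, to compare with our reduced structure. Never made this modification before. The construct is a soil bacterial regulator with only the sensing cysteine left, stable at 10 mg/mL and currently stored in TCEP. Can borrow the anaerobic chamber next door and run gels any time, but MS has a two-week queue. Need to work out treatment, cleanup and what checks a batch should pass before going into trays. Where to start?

Start with a small polysulfide pilot read by gel, and book MS now. In the chamber, desalt twice into degassed 25 mM HEPES pH 7.5 with your usual salt and 1 mM EDTA, because leftover TCEP destroys persulfides. Let buffers and plastics deoxygenate there overnight. Treat 100 µM protein with 2, 5 and 20 equivalents of fresh sodium disulfide or tetrasulfide for 30 minutes at room temperature, then desalt twice again. Ask the chamber's owners first, since H2S is toxic and poisons the catalyst.

Immediately label samples with 2 mM PEG-maleimide for 30 minutes, including SDS for access, and run them with and without DTT. Both thiol and persulfide shift, but the thiol shift survives DTT. Include untreated protein, and judge dimers from a treated, unlabeled aliquot run promptly without reductant or boiling. Polysulfide can link single-cysteine subunits, probably through a sulfur bridge that breaks during labeling, so even a fully crosslinked batch can pass as persulfide. Add an N-ethylmaleimide-capped lane, since uncapped persulfide can dimerize in sample buffer, but this maleimide might break bridges too. If the two lanes disagree, hold the batch for MS.

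Scale up the lowest dose giving near-complete conversion, and concentrate anaerobically. I'd require at least 80% reversible shift, under about 5% covalent dimer in the unlabeled lane and no precipitation after concentrating, plus a normal size exclusion profile on the pilot. Gels cannot count sulfurs, so send uncapped and iodoacetamide-capped pilot material for intact MS. After capping, expect +89 Da for persulfide, +57 for thiol and further steps of 32 for longer chains. Ask for the dimer range too, since monomer peaks don't exclude dimers. Set trays with passing batches while you wait, and freeze a capped aliquot of every batch.

If longer chains dominate, lower the dose. If that fails or dimers persist, make the DTNB mixed disulfide, desalt, add a few equivalents of sodium sulfide and desalt again, following TNB release at 412 nm. Sulfide alone won't persulfidate a reduced thiol.

Set trays in the chamber the same day, screening around your known condition without reductant. Seeding with washed reduced crystals may help, but add a broad screen in case the conformation changes. Harvest early and check protein aged alongside the trays by gel, labeled and unlabeled. Collect low-dose data, because X-rays break sulfur-sulfur bonds, and compare early and late frames before trusting the occupancy.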